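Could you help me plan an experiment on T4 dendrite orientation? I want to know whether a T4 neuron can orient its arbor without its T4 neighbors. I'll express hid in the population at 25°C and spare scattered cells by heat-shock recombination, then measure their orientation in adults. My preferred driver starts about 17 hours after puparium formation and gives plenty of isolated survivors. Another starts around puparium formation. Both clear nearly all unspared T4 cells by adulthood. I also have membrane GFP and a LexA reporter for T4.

A quick adult analysis could report that orientation needs no neighbors when the arbors actually grew amid abundant neighboring material. T4 dendrites grow from about 36 to 72 hours. Your preferred driver should leave around half the dendritic GFP at the end of that period. The earlier one should leave around a quarter at 48 hours and a seventh at 72. These estimates rest on little data, so measure them in your stocks.

1. Coexpress membrane GFP with hid under each driver, and prepare controls with GFP but no hid.

2. Dissect ablated and same-stage control brains across the growth period, including 48 and 72 hours, and as adults. Counterstain the neuropil.

3. In a matched region and depth, divide mean GFP by mean counterstain. Divide the ablated ratio by the control ratio at each stage. This gives the signal remaining, though it cannot separate living dendrites from debris.

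4. Confirm apparent loss with your LexA reporter. Cells that the driver hasn't reached are missing from the GFP image even though they are present.

5. If much remains with the later driver, move to the earlier one. It removes far more during growth but gives fewer isolated survivors, so allow for more dissections. Apply the heat shock once T4 cells begin emerging and before the driver turns on.

6. Check neuropil layers and input targeting. Killing T4 and T5 together from late larval life prevents the lobula plate from forming, and starting around 18 hours still disrupts its layers.

7. Score orientation. Expect spared arbors to overgrow with either driver, and more with the earlier one.

Unchanged orientation supports independence only for the stages when neighbors were largely gone. If much persists throughout, report a partial ablation and conclude nothing from unchanged orientation. Use the earlier driver, provided your measurements confirm its advantage, the tissue holds up and you recover enough survivors.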